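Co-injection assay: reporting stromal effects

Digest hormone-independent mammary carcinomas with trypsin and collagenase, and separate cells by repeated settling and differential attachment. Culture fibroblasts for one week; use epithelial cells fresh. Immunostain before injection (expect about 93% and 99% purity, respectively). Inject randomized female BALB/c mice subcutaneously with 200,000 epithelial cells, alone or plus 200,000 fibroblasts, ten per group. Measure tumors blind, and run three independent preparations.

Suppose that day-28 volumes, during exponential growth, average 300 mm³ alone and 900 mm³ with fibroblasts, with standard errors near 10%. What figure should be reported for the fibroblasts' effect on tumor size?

The ratio of your means is 900/300, but before crediting that to the fibroblasts, I would check whether the mixed injections simply contain more tumor cells. At 93% purity, the fibroblast preparation carries about 14,000 other cells. If every one were a viable carcinoma cell, the tumor cell dose would rise from about 198,000 to 212,000, or 7%. During exponential growth, volume scales roughly with the starting dose, so that head start stays at about 7% and does not compound. It would take 300 mm³ to about 320 mm³.

To explain 900 mm³ by dose alone, you would need roughly 400,000 extra tumor cells, twice the entire fibroblast inoculum. Alternatively, each contaminant would have to be nearly 30 times as productive as a fresh epithelial cell. A week of culture could let those cells recover from digestion or select hardier ones, but an advantage that large is unlikely, and some of the 7% will probably be macrophages or other non-tumor cells. Injecting the fibroblast preparation alone would check for tumorigenic cells, though your estimate does not hinge on it.

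The fibroblasts' own bulk is also too small to matter. At a few picoliters each, 200,000 cells occupy roughly 1 mm³ or less, against a difference of 600 mm³. They would need around nine or ten doublings, with little loss, to fill that space themselves. Any matrix or host stroma they induce is properly part of their effect on size.

Report a threefold increase in mean day-28 tumor volume with fibroblast co-injection, equivalent to 200% or 600 mm³. Two independent 10% standard errors give about 14% on the ratio, so it is 3.0 ± 0.4, with a rough 95% confidence interval of 2.3 to 4.0. State the purities without correcting for them, since even counting every contaminant as a tumor cell only lowers the ratio to about 2.8.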